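A total overstates any one of its ingredients, and overstates the minor ones most. Iron oxide nanoparticles treated with warm citric acid shed dissolved iron and tiny fragments. Elemental analysis counts these along with intact particles, so the mass available for magnetic heating is overestimated, and heating per gram comes out low.

In meiotic yeast, staining for the protein RPA is used to gauge how far broken DNA has been trimmed. Clumps of unknown nature also stain, even where trimming is impossible, and should inflate the estimate. Both measurements need a way to isolate their target.

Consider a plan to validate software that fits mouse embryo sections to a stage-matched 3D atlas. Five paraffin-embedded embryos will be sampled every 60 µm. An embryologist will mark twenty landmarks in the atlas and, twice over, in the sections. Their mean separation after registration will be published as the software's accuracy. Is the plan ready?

The plan assigns an entire disagreement to one of two parties. Whenever the reference is itself imperfect, its faults are counted too. The embryologist's misplacements correspond to the dissolved iron and the clumps, so the software will tend to look worse than it is. Her two attempts may agree closely while both fall on the wrong section.

One addition is needed. Annotator error can be several times algorithm error in mouse hindbrain, and its share in embryos must be measured. Reslice the atlas obliquely every 60 µm, apply realistic shifts and warps, and record them. Have her mark this stack blind, and register it with unchanged settings. Report annotator, algorithm and combined errors against the known mapping, and label the real embryos' distances as combined error.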